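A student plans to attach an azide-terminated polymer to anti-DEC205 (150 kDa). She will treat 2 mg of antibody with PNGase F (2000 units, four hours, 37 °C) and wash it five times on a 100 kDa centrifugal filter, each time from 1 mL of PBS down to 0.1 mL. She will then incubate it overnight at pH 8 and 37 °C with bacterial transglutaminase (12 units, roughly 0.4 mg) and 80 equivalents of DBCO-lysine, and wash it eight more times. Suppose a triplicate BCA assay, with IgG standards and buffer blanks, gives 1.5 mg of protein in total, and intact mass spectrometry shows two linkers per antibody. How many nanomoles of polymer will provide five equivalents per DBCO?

Since BCA counts any protein, I first wonder whether the enzymes remain. Fully retained transglutaminase would be 0.4 mg of the 1.5 mg, which would matter. But it is about 38 kDa and PNGase F about 35 kDa, both well below the cutoff. Even if the membrane passed transglutaminase at only half its retentate concentration, eight tenfold washes would leave roughly 0.01%. PNGase F starts at a much smaller mass and gets thirteen washes. Antibody lacks readily usable glutamines beyond the exposed site, so I don't expect much crosslinked enzyme either.

Next I consider the small molecules. Leftover DBCO-lysine would consume polymer, but about 1 µmol diluted up to a hundred-millionfold is negligible. Any azide preservative in the antibody stock, which could attack DBCO, is washed out before the linker arrives. Glycerol from the filter also washes away, and antibody lost on the membrane is already accounted for because she measures protein afterwards.

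I can therefore take the measurements at face value. At 150 kDa, 1.5 mg is 10 nmol of antibody, carrying 20 nmol of DBCO. Five equivalents per DBCO requires 100 nmol of azide-terminated polymer.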